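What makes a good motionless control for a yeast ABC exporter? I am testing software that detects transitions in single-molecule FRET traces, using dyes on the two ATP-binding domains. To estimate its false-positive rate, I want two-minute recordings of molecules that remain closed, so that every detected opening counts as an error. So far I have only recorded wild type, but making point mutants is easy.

Most people would change the catalytic glutamate to glutamine and add ATP. That could make your software look bad for finding real events, because the domains can separate without hydrolysis. Depending on the transporter, this mutant stays shut for tens of minutes or no longer than wild type. Its closed structures show only that closure is common. With a 30-second lifetime, exp(−120/30), or about 2%, would last through your recording.

Try both the mutant and wild type plus 1 mM orthovanadate, alongside plain wild type. Vanadate can fail too, leaving some exporters largely open. Keep 5 mM Mg-ATP and saturating substrate in all three, wait for the high-FRET fraction to plateau, and record at low power.

Score occupancy and dwells by eye, independently of your software, reporting never-closing molecules separately. Reversible FRET drops are openings, whereas irreversible signal losses give k_bleach. Then calculate 1/τ_closed = 1/τ_observed − k_bleach.

For nine traces in ten to be free of openings, you need a lifetime near twenty minutes. If neither trap manages that, benchmark on simulated traces.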